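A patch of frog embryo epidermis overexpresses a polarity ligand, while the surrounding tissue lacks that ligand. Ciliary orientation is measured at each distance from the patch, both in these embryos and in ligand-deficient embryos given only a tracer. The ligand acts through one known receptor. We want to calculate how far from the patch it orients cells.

At each distance, orientation combines baseline B, nonspecific change N and signalling S. Subtracting tracer-only embryos from B + N + S leaves N + S, which can be nonzero beyond the signal's reach.

Express the same construct in receptor-deficient embryos. They give B′ + N, and their own tracer-only baseline gives B′. Therefore:

S = [(B + N + S) − B] − [(B′ + N) − B′].

This assumes N is similar in both backgrounds. The range extends through consecutive distances where S has the predicted direction and its confidence interval across embryos excludes zero.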